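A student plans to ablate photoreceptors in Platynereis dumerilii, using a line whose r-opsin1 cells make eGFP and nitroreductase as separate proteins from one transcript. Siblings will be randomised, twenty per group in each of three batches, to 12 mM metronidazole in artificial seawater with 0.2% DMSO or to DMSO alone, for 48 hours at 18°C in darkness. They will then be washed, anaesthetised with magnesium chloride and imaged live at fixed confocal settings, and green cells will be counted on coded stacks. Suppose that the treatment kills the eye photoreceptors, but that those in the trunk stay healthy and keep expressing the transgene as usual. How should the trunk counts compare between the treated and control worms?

Nitroreductase converts metronidazole into a reactive product that damages the cell in which it is made. The eGFP is a separate protein that simply marks the expressing cells, so a green cell disappears from the count when it dies and is cleared, or when it stops making eGFP and the existing protein decays. Carrying the enzyme makes a cell a candidate for ablation, but whether it dies depends on its enzyme level, its drug exposure and its own sensitivity.

Here the trunk photoreceptors stay healthy and express the transgene normally, so neither route to losing a green cell applies. Could the death of the eye cells distort the trunk count? Fluorescent debris can linger after ablation, but it would be in the head, well away from the segments being scored. The activated drug also acts essentially within the cells that produce it. Both groups share the DMSO, darkness, anaesthetic and confocal settings, and randomisation and coding guard against differences in starting number or scoring.

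The treated and control worms should therefore have about the same number of green trunk cells, with overlapping distributions in all three batches and only ordinary variation from worm size and counting. The treatment effect will appear in the eyes, where treated worms will have fewer intact green cells. These animals would have lost eye photoreceptors while retaining their trunk photoreceptors.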